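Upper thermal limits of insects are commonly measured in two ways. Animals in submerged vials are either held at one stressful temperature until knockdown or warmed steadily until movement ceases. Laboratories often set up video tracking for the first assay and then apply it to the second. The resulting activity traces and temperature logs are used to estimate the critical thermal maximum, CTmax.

Establish the direction of scoring bias separately for each assay. A noise threshold that hides faint twitches makes static knockdown early, yet the same threshold can make ramp CTmax too high. The probable reason is that warming water creates artifacts, and just one after coma postpones the endpoint. Recalibrate using dead insects filmed throughout the ramp, then calculate automated minus manual endpoints for a subset of every treatment. The evidence is too limited to support a standard correction. Pending validation, treat ramp values as relative and report overestimation as the likelier error.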